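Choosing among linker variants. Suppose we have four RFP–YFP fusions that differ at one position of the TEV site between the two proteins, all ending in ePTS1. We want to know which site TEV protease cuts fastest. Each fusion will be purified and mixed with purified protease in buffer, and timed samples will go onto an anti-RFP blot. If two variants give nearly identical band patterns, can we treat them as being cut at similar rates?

Yes, provided that the samples catch the reactions partway through. Matching bands are deceptive when this kind of reporter is used to compare peroxisomal import in living yeast. There, PTS1 and ePTS1 give the same blot despite importing very differently, and tags must be ranked by imaging where the RFP goes. Your reactions contain purified proteins in buffer. The tag has no organelle to enter, and cleavage is the very thing you want to measure, so band ratios are the right readout.

1. Use equal substrate concentrations, with the same protease concentration, buffer and temperature throughout.
2. Include a tube without enzyme for each variant.
3. Stop the timed samples by heating them in SDS sample buffer.
4. Keep the signals within the linear range, and calculate the cleaved fraction as the RFP fragment divided by the sum of fragment and intact protein.
5. Plot that fraction against time for replicate digests. If the first sample is already fully cut, repeat with less enzyme.

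Rank the sites by initial slope, and report those that agree within replicate error as similar.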